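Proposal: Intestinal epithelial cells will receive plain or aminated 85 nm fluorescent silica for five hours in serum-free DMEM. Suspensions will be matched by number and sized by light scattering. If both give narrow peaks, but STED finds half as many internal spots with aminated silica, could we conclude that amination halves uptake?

Review: Not yet. Fewer objects can mean the same material in bigger parcels, whenever a method merges neighbours. Fish spotters probably do this with distant schools, recording fewer sightings without missing more fish.

If aminated particles clump more, their uptake will look falsely low. Narrow peaks don't exclude this. On lung cells without serum, silica that is dispersed in the liquid can form micrometre-sized surface agglomerates, which saturate STED detectors and defeat segmentation. Your cells and coatings need checking for the same behaviour.

Expose in medium with 10% serum, freshly diluting each type to about 9 × 10¹⁰ particles per mL. Before comparing counts, inspect exposed cells for discrete spots of similar width and no large clumps, reducing both doses if necessary.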